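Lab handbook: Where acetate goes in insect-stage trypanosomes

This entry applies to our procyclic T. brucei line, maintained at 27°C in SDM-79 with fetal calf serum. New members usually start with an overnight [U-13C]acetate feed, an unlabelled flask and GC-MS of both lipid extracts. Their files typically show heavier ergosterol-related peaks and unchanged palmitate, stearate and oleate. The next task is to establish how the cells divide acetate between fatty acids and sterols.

1. Record fatty acid labelling as below detection. This pool is five to ten times larger, partly through scavenging, which probably hides an acetate input similar to that of sterols.
2. Divide independently estimated tracer carbon by pool carbon, because this predicts excess enrichment.
3. If that approaches control scatter, feed [1-14C]acetate, which has negligible natural background.
4. Transesterify, separate the classes by thin-layer chromatography and count them, so each is measured regardless of size.
5. Compare band dpm divided by medium dpm per nmol acetate, per hour and cell, since the split varies with conditions.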